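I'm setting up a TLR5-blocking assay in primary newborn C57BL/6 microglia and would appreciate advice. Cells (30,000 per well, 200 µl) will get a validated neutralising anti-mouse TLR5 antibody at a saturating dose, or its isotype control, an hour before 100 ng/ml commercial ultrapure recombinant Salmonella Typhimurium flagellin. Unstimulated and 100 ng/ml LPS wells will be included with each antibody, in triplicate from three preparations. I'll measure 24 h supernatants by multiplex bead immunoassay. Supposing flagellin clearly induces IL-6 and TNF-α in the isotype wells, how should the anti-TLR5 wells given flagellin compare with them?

Extracellular flagellin is detected by TLR5, which signals through MyD88 and NF-κB to induce IL-6 and TNF-α. A validated neutralising antibody, given at saturation an hour beforehand and left in the wells, should interrupt that response at its first step.

The main thing to consider is whether the flagellin could induce these cytokines by another route. Microglia are very sensitive to endotoxin, so a contaminated preparation could act through TLR4 despite the block. With ultrapure material at only 100 ng/ml, though, endotoxin should amount to roughly a picogram per millilitre or less, too little to account for a clear response. Flagellin can also activate the NAIP–NLRC4 inflammasome, but that requires delivery into the cytosol and chiefly releases IL-1β and IL-18. Simply adding the protein to the medium is unlikely to engage it appreciably.

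Your controls cover the antibody itself. Unstimulated wells should stay near baseline with either antibody, and LPS responses should be similarly strong with both, showing that the treated cells can still secrete normally. Average the triplicates and compare the antibodies within each of your three preparations.

The anti-TLR5 wells given flagellin should therefore contain much less IL-6 and TNF-α than the isotype wells, with both falling most or all of the way to unstimulated levels. A small residual would be compatible with incomplete blockade over 24 hours, and the reduction would show that the response depends on TLR5.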